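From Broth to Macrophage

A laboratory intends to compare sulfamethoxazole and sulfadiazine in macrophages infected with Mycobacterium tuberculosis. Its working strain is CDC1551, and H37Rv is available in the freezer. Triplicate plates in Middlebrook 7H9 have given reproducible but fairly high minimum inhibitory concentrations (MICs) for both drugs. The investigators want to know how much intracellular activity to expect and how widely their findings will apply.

Determine each MIC in three media: unsupplemented, with vitamin B12, and with both B12 and methionine, always beside a strain with functional MetH.

Two methionine synthases return methylfolate to use. MetH needs B12, while MetE is repressed by it. CDC1551 has defective MetH and manages on MetE in standard 7H9, which contains no B12. Macrophages appear to supply the vitamin, leaving neither enzyme working and folate trapped. Ordinary broth can thus understate potency as much as a hundredfold or so, while CDC1551 alone can exaggerate a drug's general promise.

Begin by checking metH for truncations in your stocks. H37Rv serves as the intact reference, ideally joined by a matched complemented strain. Make the base from 7H9 (4.7 g/L), albumin (5 g/L), dextrose (2 g/L), NaCl (0.85 g/L), glycerol (0.2%) and tyloxapol (0.05%), and verify that this conventional recipe shows the effect. Supply B12 as light-protected cyanocobalamin, titrating from 1 µM until the MIC reaches a plateau. Use L-methionine at 1 mM.

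Prepare doubling dilutions, about 0.03–64 µg/mL for sulfamethoxazole, and seed approximately 10,000 washed cells per well. After seven days at 37°C, score viability with MTT. Accept an MIC only when the drug-free wells for that strain and medium have grown, since B12 itself can deprive defective cells of methionine.

Calculate the ratio (MIC without B12)/(MIC with B12), which should be large only in defective strains. If they remain sensitized with methionine present, starvation alone is an unlikely explanation.

Finally, infect macrophages with each genotype in medium containing a B12 source, such as 10% fetal bovine serum. Compare treated and untreated colony counts at 0 and 72 hours. This confirmation matters because few strains have been examined and methylfolate accumulation is inferred from other bacteria. General claims require activity against intact strains, and even that does not demonstrate benefit to patients.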